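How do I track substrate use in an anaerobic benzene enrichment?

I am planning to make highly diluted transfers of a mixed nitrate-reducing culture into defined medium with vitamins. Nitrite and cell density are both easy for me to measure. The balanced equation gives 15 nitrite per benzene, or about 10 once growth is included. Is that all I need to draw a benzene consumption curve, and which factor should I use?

Nitrite records nitrate reduction by any available electron donor, so either factor works only if benzene is the sole significant donor and reduction stops at nitrite.

That can fail badly after dilution. One enrichment in vitamin-supplemented medium multiplies and accumulates approximately 0.5 mM nitrite before benzene declines at all. Your formula would turn that into 33 to 50 µM of consumption that never occurred. When degradation does begin, nitrite rises more slowly, so subtracting the early portion and converting the rest gives an answer severalfold too low. Vitamins might feed the early growth, but omitting them is not a proven remedy.

Since that pattern and concentration may not carry over to your culture, begin with a few identically inoculated bottles lacking benzene. Nitrite that appears equally in both sets is background. In the fed bottles, measure benzene by gas chromatography together with nitrate and nitrite, and see whether its decline coincides with the nitrite slowdown.

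Draw your curve from the benzene measurements, and call any earlier growth and nitrite simply nitrate-reducing activity.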